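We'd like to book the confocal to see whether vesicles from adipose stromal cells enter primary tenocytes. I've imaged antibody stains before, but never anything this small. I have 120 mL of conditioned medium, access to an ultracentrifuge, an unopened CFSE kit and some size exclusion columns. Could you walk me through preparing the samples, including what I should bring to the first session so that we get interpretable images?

I'd pellet the vesicles, label them with CFSE and remove free dye by size exclusion. Bring a dye-only control, because leftover dye can mimic uptake.

1. Clear the medium at 300 g for 10 minutes, 2,000 g for 20 and 10,000 g for 30. Pellet at 100,000 g for 90 minutes, all at 4°C, and resuspend in 200 µL PBS.
2. Dissolve CFSE in dry DMSO and label at 20 to 40 µM for one to two hours at 37°C, protected from light.
3. Run the column, pool the early vesicle fractions and concentrate on a 100 kDa filter if needed.
4. Process dye in PBS identically, plus unconditioned medium if possible, since serum particles also label.
5. Treat 60% confluent tenocytes on #1.5 glass for four hours in vesicle-depleted medium. Try 10^9 and 10^10 particles per mL, or 5 and 20% of your preparation, matching control volumes.
6. Wash, fix in 4% paraformaldehyde for 15 minutes, and stain with DAPI and far-red wheat germ agglutinin without permeabilizing.

Bring those samples, untreated cells to show autofluorescence, and cells incubated with vesicles at 4°C to show surface binding. Use a 63× oil objective and 0.3 µm z-steps, keeping settings identical throughout. Don't rely on vesicles briefly treated with Triton before labeling as a blank, since surviving vesicles or protein aggregates may keep it bright.

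Expect dots, as individual vesicles are too small to resolve. Orthogonal views will show whether they lie inside the cell. Call them CFSE-labeled material for now, because co-pelleted protein can label and pass through the column too.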